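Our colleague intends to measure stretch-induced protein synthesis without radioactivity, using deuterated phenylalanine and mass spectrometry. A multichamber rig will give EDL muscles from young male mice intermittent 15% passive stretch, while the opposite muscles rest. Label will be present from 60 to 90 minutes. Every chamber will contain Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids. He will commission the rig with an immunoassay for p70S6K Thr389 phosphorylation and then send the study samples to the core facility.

The medium is the main thing to change. With this muscle and stretch protocol, supplemented buffer supports mTOR activation without a detectable rise in synthesis. High-glucose DMEM supports a rise in both. A different detector leaves the muscle in the same bath, and the immunoassay will give a positive result in either medium, so it cannot commission the rig for this purpose.

I recommend the following procedure.

1. Fill all chambers with high-glucose DMEM at 37 °C, supplied with 95% O₂ and 5% CO₂. Renew it at 30-minute intervals.

2. Randomly assign one EDL from each mouse to stretch, and hold its partner at resting length.

3. At 60 minutes, change to labeled DMEM. Allow for the unlabeled phenylalanine already in the medium, and give all chambers the same total concentration and enrichment.

4. At 90 minutes, rinse and freeze the muscles. Reserve some homogenate for the immunoassay, so that the signaling data also come from DMEM.

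5. Precipitate, wash and hydrolyze the protein. Measure enrichment above background in both protein-bound and tissue free phenylalanine.

6. Calculate fractional synthesis, in percent per hour, as 100 × bound enrichment ÷ (free enrichment × 0.5 hours). Compare partners, and accept the rig when stretch clearly increases this value.

Should he wish to retain the buffer, he must first run pairs from several mice in it, alongside DMEM pairs with matched phenylalanine and tracer. A clear synthesis increase in buffer justifies keeping it. If both media give flat results, the pilot decides nothing, and he should examine stretch delivery, tissue viability, labeling and sample size. An increase in DMEM alone identifies a working medium, although it neither shows that the buffer lacks a nutrient nor excludes a rise that a small pilot missed.

Unless the buffer passes that direct test, he should run the study in high-glucose DMEM.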